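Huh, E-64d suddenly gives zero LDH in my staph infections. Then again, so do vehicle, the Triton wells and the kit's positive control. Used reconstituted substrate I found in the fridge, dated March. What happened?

The old substrate has almost certainly died. The kit's positive control doesn't depend on your cells or E-64d, so its failure puts the problem in the detection reagents. Reconstituted mix keeps poorly in the fridge and generally belongs at -20 °C in the dark.

Make up a fresh vial and test just the positive control, a Triton lysate and a medium blank. You should see colour within 30 minutes in a colorimetric kit. If there's colour but no reading, check the wavelength, usually 490 nm. If there's still no colour, check for a missed component, then try another kit.

Any leftover supernatant kept at 4 °C for a few days is worth reassaying alongside its Triton controls. Otherwise repeat the infection, since this plate says nothing about E-64d, and freeze the spare substrate in dated single-use aliquots.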